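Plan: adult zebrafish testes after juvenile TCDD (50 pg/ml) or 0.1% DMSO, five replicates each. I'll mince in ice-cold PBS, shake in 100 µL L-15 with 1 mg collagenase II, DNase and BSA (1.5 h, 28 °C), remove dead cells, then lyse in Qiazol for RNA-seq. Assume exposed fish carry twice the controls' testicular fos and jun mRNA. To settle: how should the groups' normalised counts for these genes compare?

I start with twice as much fos and jun mRNA in the exposed testes, and ask whether those molecules are the ones that reach the sequencer. Mincing in ice-cold PBS should largely preserve them, since transcription and decay are both slow, although the cutting supplies an injury signal.

Next, the living cells spend 90 minutes shaking in collagenase at 28 °C. That is normal body temperature for a zebrafish, so transcription runs freely, and nothing in the mix inhibits it. Both fos and jun are immediate early genes, strongly induced within minutes by tissue disruption. Their messages also turn over quickly, with half-lives of roughly tens of minutes. Much of the original pool therefore decays while both groups make a new one in response to my handling.

Dead-cell removal then discards damaged cells and keeps those able to mount that response. It could also shift the balance of germ and somatic cells between groups, but I expect that to matter less than induction. Qiazol finally preserves the post-digestion state, and library normalisation cannot separate old transcripts from new.

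Would identical handling preserve the ratio? Only if induction scaled with each group's starting level, which I have no reason to assume. As a rough illustration, if I start with 1 and 2 units and digestion adds 20 to each, I get 21 and 22, a ratio of 1.05 even before allowing for decay. Adding just 4 units reduces it to 1.2, and induction of tenfold or more is plausible for these genes.

I therefore expect high, roughly similar normalised fos and jun counts in both groups, with the true twofold difference largely or wholly masked. Any remaining difference could reflect TCDD altering the response to dissociation. To recover the original ratio, I would snap-freeze the testes or homogenise them directly in Qiazol. If I needed isolated cells, I would use a cold-active protease with actinomycin D present from mincing onwards, and check against directly lysed tissue.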